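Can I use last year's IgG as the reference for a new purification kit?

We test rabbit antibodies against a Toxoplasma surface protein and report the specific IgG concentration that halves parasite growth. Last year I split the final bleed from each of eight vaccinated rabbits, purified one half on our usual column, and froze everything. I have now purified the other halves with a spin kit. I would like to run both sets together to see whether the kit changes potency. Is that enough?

Each old and new preparation comes from the same bleed of the same rabbit, which makes your comparison sound. An archived reference becomes a problem when it comes from a different immunization cohort, since those animals may have made better or worse antibodies even with an identical vaccine. Your two sets began as the same antibodies, so immunizing more rabbits as a reference would solve nothing.

Go ahead as planned. Put both preparations into the same buffer, and measure their specific IgG together against one tag-free antigen. Titrate each rabbit's pair on the same plate, fit four-parameter logistic curves against log specific IgG, and read off the half-inhibitory concentrations. For each rabbit, subtract the column log value from the kit log value. Take the mean and its paired t confidence interval, then back-transform them to a ratio.

Decide beforehand how large a change would matter, and call the methods equivalent only if the whole interval falls within that margin. Also check the column preparations against any earlier readings, as a shift would suggest assay drift or freezer damage.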